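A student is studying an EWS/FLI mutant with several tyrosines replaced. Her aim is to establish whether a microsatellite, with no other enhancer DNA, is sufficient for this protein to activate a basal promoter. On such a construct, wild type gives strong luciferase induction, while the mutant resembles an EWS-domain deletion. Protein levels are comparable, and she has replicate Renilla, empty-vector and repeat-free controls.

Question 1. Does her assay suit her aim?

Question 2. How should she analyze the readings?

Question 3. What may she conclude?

Answer 1. The usual approach is to test the repeat in isolation, and its flaw is that it can understate what a mutant does at real genes. A mutant that fails there may equal wild type on a native promoter, so judging general activity requires both reporters. This student, however, is asking whether the repeat alone suffices. Native flanking DNA is exactly what she needs to exclude, and her assay is the right one.

Answer 2. She should divide firefly by Renilla, then divide by the corresponding empty-vector ratio to obtain F. Relative activity is (F_mutant − 1)/(F_wild-type − 1). She should compare the mutant with the spread of the deletion replicates and confirm that removing the repeat reduces wild-type induction.

Answer 3. If the mutant lies within that spread and wild-type induction depends on the repeat, she may conclude that this repeat suffices for wild type but not for the mutant under these conditions. That answers her question without another reporter. It makes no claim about endogenous genes.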